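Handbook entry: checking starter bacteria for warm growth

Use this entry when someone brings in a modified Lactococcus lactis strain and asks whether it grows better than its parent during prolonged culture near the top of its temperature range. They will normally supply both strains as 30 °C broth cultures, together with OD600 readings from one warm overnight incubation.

Freshly warmed cultures can look alike for a day or two even when one tolerates heat better.

1. Keep five lineages per strain at the test temperature, so that one chance mutant cannot mislead you.
2. Read OD600 every 24 hours and dilute to 0.1 in fresh broth, because saturated cells barely divide.
3. Continue for about seven passages, since early ties settle nothing.
4. Plot the readings and extend if they drift, because this timing rests on limited yeast evidence.
5. Compare 24-hour densities only after both strains stabilise, as these reflect sustained growth.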